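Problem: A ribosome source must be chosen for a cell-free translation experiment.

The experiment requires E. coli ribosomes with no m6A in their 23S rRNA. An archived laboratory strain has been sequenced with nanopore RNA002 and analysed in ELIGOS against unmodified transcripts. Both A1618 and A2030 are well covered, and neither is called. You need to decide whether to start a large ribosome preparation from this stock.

Most people would accept the two blanks and grow the culture. That risks purifying ribosomes that retain m6A1618, which this workflow normally misses even in wild type, as it does the m5C sites and m4Cm1402. The chemically identical m6A2030 is normally called, so only that blank suggests reduced methylation.

1. Process the parent identically and inspect about five nucleotides on each side of both sites. Findings differ between laboratories, so verify which site your setup detects.
2. Record A1618 as undetermined if the parent also lacks the call.
3. Compare error rates at A2030. The unmodified transcript's rate supports loss, an intermediate rate suggests residual methylation, and the parent's rate suggests a threshold artefact.
4. Examine rlmJ for A2030 and rlmF for A1618, including their promoters.
5. Measure m6A in purified 23S rRNA by nucleoside mass spectrometry. Expect about half the parental amount if one site remains. Oligonucleotide mass spectrometry can identify which.

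Scale up only once independent measurements show that both sites are unmethylated.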